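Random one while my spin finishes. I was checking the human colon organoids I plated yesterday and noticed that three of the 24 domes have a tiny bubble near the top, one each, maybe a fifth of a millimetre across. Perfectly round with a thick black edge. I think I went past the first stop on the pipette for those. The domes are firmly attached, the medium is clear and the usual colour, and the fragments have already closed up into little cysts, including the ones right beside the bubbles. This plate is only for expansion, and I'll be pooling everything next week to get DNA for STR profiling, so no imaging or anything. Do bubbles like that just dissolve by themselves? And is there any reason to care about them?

Yes, bubbles that small usually dissolve by themselves within a few days, and there's no reason to care about these. A perfect circle with a thick black edge is typical of trapped air, and going past the first stop would explain it. Bubbles mainly matter when they obscure imaging or are large enough to weaken a dome. Yours are attached and the neighbouring fragments are forming cysts, so even a lingering bubble won't affect your DNA or STR profile.

Leave them alone, since poking would only tear the gel, and pool all 24 as planned. Next time, stop at the first stop or reverse pipette the Matrigel.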